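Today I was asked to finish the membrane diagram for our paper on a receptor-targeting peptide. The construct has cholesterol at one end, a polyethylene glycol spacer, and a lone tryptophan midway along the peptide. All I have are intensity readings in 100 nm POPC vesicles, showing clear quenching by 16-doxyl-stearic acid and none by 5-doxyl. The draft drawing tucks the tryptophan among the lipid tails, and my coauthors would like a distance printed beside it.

Before drawing anything, I need to measure whether water reaches that tryptophan. That means acrylamide titrations in buffer and in vesicles, excited at 290 nm and fitted to I₀/I = 1 + Ksv[Q], where I₀/I is unquenched over quenched intensity and [Q] is acrylamide concentration. A surface residue should keep more than half its Ksv. I will run untagged peptide alongside, since Ksv can fall by nearly a third without binding.

The draft trusts 16-doxyl to remain in the core, yet it probably bends back to the interface. That is unproven and leaves the silent 5-doxyl partly unexplained, so I will check probe incorporation. Either way, I cannot print a distance.

Next I will see whether vesicles brighten and blue-shift the emission, as burial would predict. I also need separate evidence of attachment, which I can get by following the di-8-ANEPPS excitation ratio (455/525 nm, emission 670 nm) as peptide is added.

Attachment with continued exposure moves my tryptophan up to the headgroups. If the figure is due first, its caption will read, "Surface placement is a working model, and depth was not determined."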